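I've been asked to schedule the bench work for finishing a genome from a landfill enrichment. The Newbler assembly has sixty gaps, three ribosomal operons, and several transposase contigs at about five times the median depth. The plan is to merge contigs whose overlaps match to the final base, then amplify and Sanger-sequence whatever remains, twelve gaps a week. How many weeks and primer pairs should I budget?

My estimate depends on the number of rejects from a yes-or-no screen that nobody will review. A screen designed around ordinary positives can consistently miss real cases of another sort. People mapping drug-binding sites meet this when they accept only sites where the drug blocks labelling by a probe. A true site can stay labelled, possibly because both molecules fit at once.

For me, the demanded property is a match at the final base, and the unusual positives are the transposase contigs. Each is made from several loci, and often finishes in sequence peculiar to one. Its overlaps at the others are real but incomplete. I'd therefore overestimate the bench work, potentially by weeks.

I'll put a round of alignment inspection ahead of any primer order. That means searching 1,000 bases from each gap edge with BLASTN and taking correctly oriented hits into the gap, above 95% identity and below an E-value of 1e-10, even if the repeat's tip is unaligned. I'll trim those tips in favour of the unique flanks, count overlaps once, and check lengths against the mate-pair estimates. Then I'll budget one primer pair per unresolved gap and a week per twelve, adding internal sequencing primers and extra time for long gaps such as the ribosomal operons, which I expect to remain open.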